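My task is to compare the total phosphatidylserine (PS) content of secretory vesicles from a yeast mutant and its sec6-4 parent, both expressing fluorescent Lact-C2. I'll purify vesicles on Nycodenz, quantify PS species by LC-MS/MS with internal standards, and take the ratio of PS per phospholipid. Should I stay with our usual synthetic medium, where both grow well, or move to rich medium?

A direct ratio misleads when the signal includes something besides its target, much as Prussian Blue's fading in buffer includes a pH shift as well as decomposition. With these strains, I think of Lact-C2 fluorescence. In synthetic medium, PS-free vesicles can give perhaps two-thirds of the normal signal, disguising severe losses. That assay favours rich medium and needs a matched, PS-free cho1Δ value subtracted.

But that requires fluorescence to enter my result, and it never does. I'm identifying PS itself by retention time, mass and fragmentation, so stray light from the probe adds nothing. I'll keep the synthetic medium, process the two strains together, and divide mutant by parent as planned.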